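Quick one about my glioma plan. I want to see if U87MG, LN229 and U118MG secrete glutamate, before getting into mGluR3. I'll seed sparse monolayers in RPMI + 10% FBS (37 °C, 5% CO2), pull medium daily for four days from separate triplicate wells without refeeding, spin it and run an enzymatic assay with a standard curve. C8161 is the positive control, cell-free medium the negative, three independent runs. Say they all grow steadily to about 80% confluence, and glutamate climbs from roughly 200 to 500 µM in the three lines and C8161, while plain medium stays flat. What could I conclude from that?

The natural reading is that all three lines release glutamate. Your positive control rises, and the flat cell-free medium argues against evaporation or glutamine breakdown in the medium itself.

What could undo that is dying cells spilling their contents, so it's worth estimating how much they hold. Take roughly a million cells in 2 mL, each about 2 pL and containing 10–20 mM glutamate. That is 20–40 nmol altogether, so lysing every cell would add only about 10–20 µM. Your 300 µM rise needs around 600 nmol, or the contents of the whole monolayer some fifteen to thirty times over. Cultures growing steadily from sparse to 80% confluence can't be losing anything like that many cells.

So the straightforward reading holds. You could conclude that living U87MG, LN229 and U118MG cells secrete glutamate under these conditions, with a net accumulation of about 300 µM over four days, similar to C8161. That gives you a sound basis for moving on to mGluR3.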